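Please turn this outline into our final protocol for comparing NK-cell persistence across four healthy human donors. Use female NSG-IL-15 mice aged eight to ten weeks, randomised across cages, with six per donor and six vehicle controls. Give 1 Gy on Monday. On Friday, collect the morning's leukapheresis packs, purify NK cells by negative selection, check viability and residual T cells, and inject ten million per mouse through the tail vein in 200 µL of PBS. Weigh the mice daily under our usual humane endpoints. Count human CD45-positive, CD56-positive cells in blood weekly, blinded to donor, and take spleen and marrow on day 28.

The gap between Monday's irradiation and Friday's injection makes me pause, since conditioning is often given within a day of transfer. But I am transferring mature NK cells into mice that lack their own and supply human IL-15 continuously, so survival should not hinge on a brief window after irradiation. The delay might shift overall engraftment somewhat, but every donor's cells face the same interval. A dose of 1 Gy should also be tolerable in this radiosensitive strain.

Supply looks adequate. I need sixty million cells per donor plus handling losses, which a healthy leukapheresis pack should normally provide. Four purifications make a busy Friday, but using fresh cells on one day avoids differences in thawing and recipient conditioning. Ten million resting cells in 200 µL is a reasonable intravenous load.

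Residual T cells could expand and cause graft-versus-host disease, although after negative selection I think that is unlikely to dominate within four weeks, and my purity check and daily weights address it. Loss from blood could reflect movement into tissues, which the spleen and marrow will help me recognise. My counts will combine survival with proliferation, and that is acceptable for persistence. The six mice replicate one preparation, so my comparison describes these four donors' collections.

I will finalise the outline as it stands. Thirty female NSG-IL-15 mice aged eight to ten weeks will be randomised across cages to four donor groups and a vehicle group, six each, and receive 1 Gy on Monday. On Friday, day 0, I will purify NK cells from the morning's packs by negative selection, check viability and residual T cells, and inject ten million by tail vein in 200 µL of PBS, giving controls PBS alone. I will weigh daily under our usual humane endpoints, count human CD45-positive, CD56-positive blood cells blinded on days 7, 14, 21 and 28, and take spleen and marrow on day 28.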